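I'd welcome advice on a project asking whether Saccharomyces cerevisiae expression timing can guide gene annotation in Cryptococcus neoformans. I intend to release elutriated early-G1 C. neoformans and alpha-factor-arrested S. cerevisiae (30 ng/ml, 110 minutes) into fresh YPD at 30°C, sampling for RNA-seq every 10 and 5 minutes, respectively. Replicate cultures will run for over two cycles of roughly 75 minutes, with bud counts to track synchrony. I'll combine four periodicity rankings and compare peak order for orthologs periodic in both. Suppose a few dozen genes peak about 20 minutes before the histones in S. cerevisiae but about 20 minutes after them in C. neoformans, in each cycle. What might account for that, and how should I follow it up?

RNA-seq reports relative transcript abundance averaged over the population, so a peak reflects synthesis, decay and synchrony together. Using the histones as a landmark removes differences in recovery lag. The shift is about 40 minutes, or four sampling intervals in C. neoformans, too large for ordinary peak-placement error. In a 75-minute cycle, however, 40 minutes later is equivalent to 35 minutes earlier, so it is best described as a change of phase.

The different synchronization methods could imitate a species difference. Alpha factor induces mating genes and lets arrested cells grow large, while elutriation can cause brief stress. If the species actually shared the same timing, these effects should distort the first cycle, with the order converging in the second as pheromone signalling and stress subside. An undiminished half-cycle displacement in each cycle makes that explanation unlikely.

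Mistaken orthology could also pair genes with differently timed relatives, particularly among the duplicates retained in S. cerevisiae. That deserves a check with gene trees, but is more likely to explain a few cases than a few dozen moving together.

The likeliest reading is a real difference in when these genes are expressed. Twenty minutes before the histones corresponds roughly to G1 in S. cerevisiae, when cells prepare for both budding and replication. C. neoformans can bud later relative to replication, so polarity and wall genes could keep their functions while shifting phase, or the group could have changed regulators. Follow up by checking functional enrichment, aligning the peaks with bud counts and DNA content, and comparing promoters for SBF/MBF-type and forkhead motifs. Then test a few promoters with destabilized reporters and motif mutations. For annotation, transfer timing only for groups whose order is conserved, and do not treat a shifted peak alone as evidence of changed function.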